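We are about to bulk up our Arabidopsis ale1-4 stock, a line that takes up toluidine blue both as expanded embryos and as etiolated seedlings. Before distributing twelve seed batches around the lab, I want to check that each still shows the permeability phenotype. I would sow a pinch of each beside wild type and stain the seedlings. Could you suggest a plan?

Seedling staining is the usual check, and its weakness is that an Arabidopsis cutin mutant can leak as a seedling while its embryos stain about like wild type. Your line is already known to leak at both stages, so that concern does not apply, and dissection is unnecessary.

Give plated, stratified seeds six hours of light and four days of darkness. Flood them for one minute with 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween-20, and rinse gently. Distribute the batches whose cotyledons stain more than wild type.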